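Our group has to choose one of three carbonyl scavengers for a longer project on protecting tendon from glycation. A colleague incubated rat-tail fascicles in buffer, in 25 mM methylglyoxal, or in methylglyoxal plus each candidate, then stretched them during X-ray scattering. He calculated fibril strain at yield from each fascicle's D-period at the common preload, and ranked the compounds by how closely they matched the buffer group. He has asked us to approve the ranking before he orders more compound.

The order should wait until we have seen the starting periods. Yield strain depends both on where a fibril begins, D₀, and on where it ends. Methylglyoxal at such doses can lower D₀ by 1–2 nm, a large share of the two to three nanometres a native fibril travels before yield.

A compound could therefore win for the wrong reason. Fibrils that began and yielded 1 nm below the controls would have almost normal strain and look fully protected. Ranking by nanometres of extension would hide the same change, while using the buffer D₀ for everyone would make some loaded fibrils appear compressed.

First tabulate D₀ for all five groups. If the differences are negligible against buffer extension to yield, the strain comparison stands. Otherwise, rebuild the ranking as follows.

1. Draw every fascicle's stress against D in nanometres.
2. Locate tissue yield with a 0.2% strain offset and record D there. Inspect the reflections for broadening, and fit two Gaussians wherever one has divided.
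3. Subtract buffer values to obtain Δextension = ΔD_yield − ΔD₀, with a confidence interval for each term.
4. Estimate fibril stress as tissue stress divided by 0.74, the approximate fibril area fraction, assuming negligible matrix load. Smooth it and take its maximum slope against D as stiffness in MPa/nm. Modulus is this value times D₀, so it retains a little of the shift.
5. Include incubation batch in each comparison.
6. Convert the original fractional strains through D = D₀(1 + strain) to confirm that the two analyses reconcile.

Favour the compound that keeps starting period, yield period and stiffness nearest to buffer, and show percentage strain as secondary information. Even a match cannot establish equal molecular strain. Evidence for the shortening is limited and comes from very high doses, so measure D₀ again under the longer project's conditions.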